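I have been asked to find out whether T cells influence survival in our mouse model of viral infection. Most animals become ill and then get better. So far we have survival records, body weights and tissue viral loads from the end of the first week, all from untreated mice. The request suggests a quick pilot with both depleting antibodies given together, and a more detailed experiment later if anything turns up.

What catches my eye is that the later experiment depends on a positive pilot. That assumes losing both subsets does the most harm. But T cells also injure tissue and hold each other back, and mice with neither subset can survive significantly better than mice missing just one. A flat pilot could bury two real effects.

So I need four concurrent groups: isotype, anti-CD4, anti-CD8 and both. This is the decision that matters most, because no analysis can recover groups I never ran.

I will size them for the single depletions. If two thirds of controls live, 80% power takes about 25 per group for a drop to 20%, or 70–80 for a drop to 40%. A few additional mice will show whether the target cells are gone from the affected organ and the other subset's numbers are intact.

Our first-week viral measurement could miss a clearance defect. I will maintain depletion through recovery, weigh daily and collect tissue near three weeks, remembering that only survivors contribute.

Each depletion gets a log-rank test against control at 0.05/3, followed by corrected comparisons of combined against single depletions. From the surviving proportions, I will estimate the interaction as S(both) − S(anti-CD4) − S(anti-CD8) + S(control). Its standard error is roughly the square root of the four S(1−S)/n terms added together.

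Any survival change, up or down, means I continue. Changes confined to weight or clearance point to a role in resolving disease. I stop only if all three confidence intervals rule out worthwhile effects.

If a single depletion proves worse than the pair, I will repeat it, measuring injury alongside virus. More injury without more virus would suggest immune damage. I will also check early IgG and circulating interferon gamma, which CD4 loss can lower.

I should not assume I will see this reversal. It comes from one immunodeficient model, and several others lack it. My four sets of survival, weight and late virus data will be the check.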